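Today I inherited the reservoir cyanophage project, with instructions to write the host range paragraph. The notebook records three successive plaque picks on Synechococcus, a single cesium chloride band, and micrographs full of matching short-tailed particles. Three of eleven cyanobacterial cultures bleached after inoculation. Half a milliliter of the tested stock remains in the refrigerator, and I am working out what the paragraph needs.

I should sequence that remaining stock before crediting one phage with three hosts. Two phages of matching shape and density could have come through every recorded step, even sharing plaques. I will extract DNA after nuclease treatment, assemble all clean reads de novo and look through every viral contig. If deep coverage leaves essentially nothing viral beyond one genome, I can write "one phage." If I find more, I will test new plaques with primers for each and resequence any single-marker lysates. Until then, my draft says, "The stock bleached three cultures and may contain several phages."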